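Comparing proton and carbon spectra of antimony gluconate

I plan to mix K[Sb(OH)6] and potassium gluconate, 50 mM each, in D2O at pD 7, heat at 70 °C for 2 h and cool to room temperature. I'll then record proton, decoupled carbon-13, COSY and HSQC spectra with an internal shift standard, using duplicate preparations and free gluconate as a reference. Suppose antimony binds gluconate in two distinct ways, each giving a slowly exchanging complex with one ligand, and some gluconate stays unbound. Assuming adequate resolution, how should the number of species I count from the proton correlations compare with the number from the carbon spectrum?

Each distinct gluconate environment has six carbons and one chain of six carbon-bound protons, running from H2 to the two H6 protons. The hydroxyl protons exchange away in D2O. Gluconate has no symmetry to merge signals, and each complex has only one ligand, so slow exchange gives one set of signals per species in both kinds of spectrum.

Heating could in principle degrade gluconate or favour different complexes. However, gluconate has no aldehyde group and is robust at neutral pD, antimonate is a sluggish oxidant under these conditions, and two hours at 70 °C is mild. Lactones are also negligible at pD 7. A by-product would need to reach roughly a few percent to enter your count, which is unlikely. Heating might alter the proportions of the complexes, but both nuclei report on the same cooled solution, so it would not make their counts disagree.

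The other concern is missing signals. A minor complex could show in the proton correlations yet fall below the noise in the less sensitive carbon spectrum. With 50 mM total ligand, though, even a 10% species is 5 mM, which is accessible with a few hours of acquisition or less on a typical instrument. Chelation can also make a vicinal coupling small enough to weaken a COSY link, but checking the fragments against HSQC should stop you counting one chain as two.

The counts should agree at three species: free gluconate and the two complexes. Expect three proton spin systems and 18 carbon signals in three sets of six, with one set matching your free gluconate reference. HSQC will account for 15 of those carbons, with each C6 correlating to two protons, while the three carboxylate carbons appear only in the direct carbon spectrum.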